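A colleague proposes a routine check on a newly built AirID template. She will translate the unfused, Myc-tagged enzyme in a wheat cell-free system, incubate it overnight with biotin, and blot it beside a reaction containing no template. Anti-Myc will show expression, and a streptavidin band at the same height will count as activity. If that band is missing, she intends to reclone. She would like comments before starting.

The expression check is sound, but the recloning rule should go. Wheat-made unfused AirID produces no detectable self-band after a night at 26 °C with 500 nM biotin, even when active. Her tag or biotin level might alter that, but she cannot assume so.

She should add a reaction containing a biotin-free AviTag substrate that runs clear of the enzyme. For purified AirID, a starting mixture is 2 µM enzyme, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride, held at 37 °C for 30 minutes. Blotting may need more ATP than this radiolabel recipe provides. A no-enzyme control and samples taken before incubation will show whether any label is new.

That settles catalysis. For proximity labelling, she can mix 5 µL each of cell-free AirID-p53 and GST-MDM2 for an hour at 26 °C, then label for three hours in 15 µL with 500 nM biotin. Unfused AirID and a non-interacting protein serve as controls.

I recommend keeping the template if its product labels the acceptor, whatever appears at AirID's own position.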